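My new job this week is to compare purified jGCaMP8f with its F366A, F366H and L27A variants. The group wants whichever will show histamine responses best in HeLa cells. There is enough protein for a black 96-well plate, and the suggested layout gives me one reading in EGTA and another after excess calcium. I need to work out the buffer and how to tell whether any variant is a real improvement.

The ingredient I mustn't omit is magnesium, because the sensor will meet it in cytosol. At 2 mM it lifts the parent's calcium-free signal, leaves the ceiling alone, and wipes out around three quarters of the range. F366A and F366H are hit much less. Without it, I could dismiss either as barely better.

My wells will hold 0.75 μM protein, 2 mM MgCl₂, 5 mM EGTA, 100 mM KCl and 50 mM HEPES, at pH 7.5 and 20°C. The score is fluorescence after saturating CaCl₂ over fluorescence before, with pH held fixed. I'll log the top signal too, remembering that F366H is less than half as bright.

I can't promise the same margins in HeLa. The effect's size at 37°C and cytosolic magnesium isn't established, and F366H's lead varies with cell type. Even a win wouldn't tell me whether magnesium tolerance, calcium affinity, resting activation or pH sensitivity deserved the credit.

I'll take the plate's leaders into HeLa with the parent and GCaMP6f, apply histamine and then 5 μM ionomycin, and recommend the best performer there.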